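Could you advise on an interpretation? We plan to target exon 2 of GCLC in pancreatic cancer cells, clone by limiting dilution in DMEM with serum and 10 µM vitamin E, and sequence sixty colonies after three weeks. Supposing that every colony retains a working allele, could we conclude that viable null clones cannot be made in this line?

You would be reading absence under one rescue condition as absence under all. A rescue blocks only certain routes to death, so mutants that take another vanish even when they could have been saved.

Vitamin E guards against ferroptosis, whereas GCLC-null pancreatic cells can die largely by apoptosis. You might therefore abandon a perfectly obtainable knockout.

Run a parallel arm in 3 mM freshly dissolved reduced glutathione plus 100 µM β-mercaptoethanol, from dilution through expansion. Include both, as glutathione alone can give four days of growth but hardly any colonies, and don't assume that its ethyl ester will refill the cells. Not every lab sees the same behaviour, so check by sequencing and blotting colonies from both arms, including the late, small ones. Nulls appearing only in the new arm would show that the medium was the obstacle.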